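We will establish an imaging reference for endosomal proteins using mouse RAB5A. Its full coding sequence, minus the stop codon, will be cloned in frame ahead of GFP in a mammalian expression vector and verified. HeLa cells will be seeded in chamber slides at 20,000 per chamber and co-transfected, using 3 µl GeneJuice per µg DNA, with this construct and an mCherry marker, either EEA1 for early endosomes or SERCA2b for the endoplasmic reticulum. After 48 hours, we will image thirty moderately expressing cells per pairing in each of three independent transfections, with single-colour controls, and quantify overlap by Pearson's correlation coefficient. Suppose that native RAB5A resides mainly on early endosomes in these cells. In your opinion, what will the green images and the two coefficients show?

Let's draw the fusion: RAB5A comes first, and GFP is attached to its C-terminus. Now we ask how RAB5A reaches an endosome. It has no transmembrane segment. It ends in Cys-Cys-Ser-Asn, and those two cysteines receive geranylgeranyl groups that anchor it in the membrane. Its delivery to endosomes depends on that modification.

Could the tag interfere enough to matter? By removing the stop codon, we have put a whole folded protein of about 27 kDa directly after a motif that normally sits at the free end of a flexible tail. The cysteines are still present, and the Rab prenylation machinery tolerates some variation, but we should expect this extension to seriously impair lipid attachment and membrane targeting. This affects the protein's main means of localisation, so choosing moderate expressers will not fix it, and sequence verification will not reveal it.

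We might also worry that the protein would be misdirected to the endoplasmic reticulum. Without its lipid anchors, though, it should simply remain soluble. Diffuse cytoplasmic signal can still correlate with a widespread ER marker, because both follow cell thickness and outline, so a positive coefficient there would not show ER residence.

We should therefore expect mostly diffuse green fluorescence through the cytoplasm, probably with some in the nucleus, and few or no convincing puncta at the EEA1-positive endosomes. The EEA1 coefficient will be low to modest, and the SERCA2b coefficient may be similar or even higher, so the pair will not reflect native RAB5A. For a usable reference, we should put GFP at the N-terminus and keep RAB5A's own C-terminus and stop codon. That construct should give green puncta with clearly higher correlation to EEA1 than to SERCA2b.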